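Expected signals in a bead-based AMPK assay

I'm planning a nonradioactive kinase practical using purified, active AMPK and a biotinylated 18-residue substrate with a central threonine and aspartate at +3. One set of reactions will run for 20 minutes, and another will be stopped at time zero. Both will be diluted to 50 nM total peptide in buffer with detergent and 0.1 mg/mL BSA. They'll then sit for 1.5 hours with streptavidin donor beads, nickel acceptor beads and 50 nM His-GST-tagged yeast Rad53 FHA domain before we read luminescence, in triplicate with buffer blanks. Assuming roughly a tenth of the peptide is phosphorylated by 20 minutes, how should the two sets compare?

I'll start with what is in the wells. The 20-minute samples contain about 5 nM phosphopeptide and 45 nM unmodified peptide, while the time-zero samples contain 50 nM unmodified peptide. Both forms attach to the donor beads, but light requires the FHA domain on an acceptor bead to hold the two beads together. Phosphothreonine with aspartate at +3 is the preferred motif of Rad53's N-terminal domain, FHA1, which I take to be the one used here.

Could the domain also bind the leftover substrate? With a ninefold excess of unmodified peptide, it would need to bind that form roughly a tenth as well to give a comparable signal. FHA binding depends heavily on contacts with the phosphate, however, and the aspartate alone offers very little affinity. I would expect discrimination by orders of magnitude, with detergent and BSA limiting nonspecific sticking. Any residual binding would also appear in the time-zero wells, which contain the same total peptide, so it could not create the difference between the sets.

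I also wonder whether 5 nM product is enough, given that FHA affinities are typically around the micromolar range or somewhat tighter. In free solution, little would be bound. Here each bead carries many binding partners, so multiple weak contacts stabilise a bead pair, and the chemistry amplifies the signal. Unmodified peptide takes up streptavidin sites, but 50 nM total is a reasonable loading and about a tenth of the captured peptide will still be phosphorylated.

I therefore expect the 20-minute reactions to give clearly higher luminescence, probably many times background, with the time-zero reactions at or slightly above the buffer blanks. The difference reflects AMPK phosphorylation of the peptide. The exact ratio depends on the beads and reader, and converting it into percent phosphorylation would need standards mixed to the same 50 nM total.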